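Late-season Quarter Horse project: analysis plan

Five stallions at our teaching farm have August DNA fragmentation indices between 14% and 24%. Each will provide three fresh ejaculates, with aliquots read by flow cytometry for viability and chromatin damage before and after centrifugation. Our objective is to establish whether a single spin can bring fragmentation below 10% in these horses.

The endpoint will be read on sperm that float out of 30% iodixanol (1.163 g/ml), the density dividing intact from damaged cells. Sampling everything above 40% would show little benefit, since dead and fragmented sperm are buoyant there too.

Extended semen, adjusted to 30% with an equal volume of 60% stock, will form the middle of three 2 ml layers, with 40% underneath and 20% on top. Following centrifugation (1,000 × g, 20 minutes), the 20%/30% boundary will be sampled and compared with its unspun aliquot. The cushion band will be assayed separately to verify that damage accumulates there.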